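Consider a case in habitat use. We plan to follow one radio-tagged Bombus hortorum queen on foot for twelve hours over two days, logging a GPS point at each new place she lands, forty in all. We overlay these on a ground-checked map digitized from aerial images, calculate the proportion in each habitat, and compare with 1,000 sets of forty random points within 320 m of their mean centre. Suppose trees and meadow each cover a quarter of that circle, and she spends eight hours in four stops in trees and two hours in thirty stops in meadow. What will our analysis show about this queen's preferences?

Each landing contributes one point, however long it lasts, so we are measuring how often she stops in each habitat. Random sets will average ten points each in meadow and trees. Meadow, with thirty points (75%), will appear strongly preferred, while trees, with four (10%), will fall in roughly the lowest 2% of simulations and appear avoided. Yet she spent two thirds of her time in trees and only a sixth in meadow, so weighting by duration reverses the ranking. We should report both measures and record behaviour, since she may feed in meadow and rest in trees. Because successive stops are not independent, we should also treat the significance as overstated.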